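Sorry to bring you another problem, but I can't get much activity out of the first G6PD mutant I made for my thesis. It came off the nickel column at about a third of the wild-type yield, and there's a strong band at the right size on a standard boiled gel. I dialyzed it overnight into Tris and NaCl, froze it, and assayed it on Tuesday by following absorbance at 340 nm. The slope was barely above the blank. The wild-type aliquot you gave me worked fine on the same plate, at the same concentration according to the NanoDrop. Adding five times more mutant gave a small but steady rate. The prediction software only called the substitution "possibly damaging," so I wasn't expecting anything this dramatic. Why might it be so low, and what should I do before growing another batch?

My best bet is an unstable mutant that lost activity during dialysis and freezing. Your wild type shows the assay works, but it wasn't handled alongside the mutant. Prediction scores say little about severity.

1. It may have unfolded or dissociated. Human G6PD is stabilized by structural NADP+, and your buffer had neither that nor glycerol. Incubate some with 100 µM NADP+ for 30 to 60 minutes at room temperature and reassay. Recovery supports this, though failure doesn't exclude irreversible damage.

2. You may have less soluble enzyme than you think. Aggregates inflate NanoDrop readings and look normal on boiled gels. Spin cold at 16,000 g for ten minutes, then compare supernatant and pellet on a gel and remeasure by Bradford.

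3. The substitution may really impair catalysis. Raise G6P and NADP+ separately five- to tenfold. A large increase suggests a raised Km, while persistently low activity from soluble, normally assembled protein on size exclusion suggests reduced turnover.

Start with the spin, since all three checks fit into an afternoon, and sequence the whole insert if you haven't.

If it stays soluble but inactive, run it beside wild type on an SDS gel, with no heat, SDS or reductant in the samples. Extra, slower dimer suggests a distorted form that binds structural NADP+ poorly. That pattern varies between labs, so check for lost tetramer by size exclusion.

Next time, express at 18°C alongside wild type, keep 10% glycerol and 10 to 100 µM NADP+ in the buffers, and desalt instead of dialyzing. Assay after elution, desalting and thawing to locate any loss. That small, steady rate is encouraging, and instability would itself be a thesis result.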